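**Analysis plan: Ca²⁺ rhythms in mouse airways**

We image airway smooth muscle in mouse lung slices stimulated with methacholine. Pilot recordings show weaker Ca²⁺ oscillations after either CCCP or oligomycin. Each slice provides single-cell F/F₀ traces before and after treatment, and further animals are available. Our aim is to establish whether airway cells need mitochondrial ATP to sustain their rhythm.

Oligomycin, our intended ATP control, leaves the respiratory chain reduced and can raise reactive oxygen species (ROS). These can suppress IP₃ receptor-dependent oscillations, so agreement with CCCP cannot establish ATP dependence. Support comes from arteries and reports conflict, so we will check this in airways.

Animals will be assigned to 10 µM MitoTEMPO, a mitochondrial antioxidant, or no antioxidant. Separate slices from each will receive vehicle, 1 µM oligomycin for 20 minutes, or 1 µM CCCP. Parallel slices will report total ROS, superoxide and mitochondrial potential (TMRE).

We will divide traces by an asymmetric least squares baseline and calculate 1 − after/before for spike amplitude and frequency. The primary comparison is each drug's inhibition with versus without MitoTEMPO, using Welch's test on animal means.

Rescue confined to oligomycin will implicate ROS in its action and suggest that CCCP acts through depolarization. Rescue of both will suggest shared oxidative inhibition. If suppression persists, we will verify that MitoTEMPO prevented the ROS rise and measure ATP before concluding that supply is limiting.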